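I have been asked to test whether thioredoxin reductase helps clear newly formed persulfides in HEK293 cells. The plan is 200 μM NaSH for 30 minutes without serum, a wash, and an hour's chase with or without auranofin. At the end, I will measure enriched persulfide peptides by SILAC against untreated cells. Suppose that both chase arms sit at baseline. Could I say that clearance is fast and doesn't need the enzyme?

I would be measuring the disappearance of something I had never seen appear. That is especially shaky when the loading agent works through an intermediate step, because it may be washed away before much product forms. My loading agent is sulfide, which can't persulfidate reduced thiols without an oxidation somewhere along the way. If loading fails, both arms could sit at baseline, and I would dismiss the enzyme without having given it anything extra to clear.

This very pulse can leave HEK293 sites essentially unchanged, probably for want of that oxidation, while polysulfide raises most of them. I can't assume failure either. Some labs get clear increases in total signal from other cells after 1 to 24 hours of sulfide, and why they differ hasn't been tested.

So before any chase, I'll quench cells with trichloroacetic acid straight after vehicle, NaSH, or 200 μM Na₂S₄ for 30 minutes. I'll correct the ratios using non-cysteine peptides from the unenriched input. If NaSH gives a clear rise, the plan stands, with an end-of-pulse sample added. If both donors look flat, I'll troubleshoot the assay. If only Na₂S₄ works, I'll load the cells with that.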